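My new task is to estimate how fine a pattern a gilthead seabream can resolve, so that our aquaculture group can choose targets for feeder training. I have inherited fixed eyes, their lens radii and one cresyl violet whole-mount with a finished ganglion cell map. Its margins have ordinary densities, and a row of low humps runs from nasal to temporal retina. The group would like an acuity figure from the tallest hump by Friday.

I should withhold that figure until I have confirmed that the middle of the retina stained as well as the margins. Thick vitreous can be hardest to remove along the horizontal meridian, and cells beneath it stain weakly and get missed. A continuous streak could then become these humps, with only a third to a half of its true peak density. Ordinary margins cannot rule that out, and a finer grid cannot reveal unstained cells.

I will work in this order.

1. I will reserve spare eyes, since several mounts may fail.
2. I will clear the vitreous without scraping the cell layer, go back over the centre and meridian, and note any remnants.
3. I will mount each retina ganglion side up, dry it overnight in formalin vapour and stain it with cresyl violet.
4. I will compare meridian with periphery on every slide, including the inherited one. Dark cells set far apart are truly sparse, whereas pale areas are unmeasured. Pallor over the likely streak or peak means starting another retina.
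5. I will count about 200 sites, aiming for a coefficient of error below 0.1, then resample the peak at half the grid size.
6. If I cannot distinguish displaced amacrine cells, I will include them and say so, since a uniform deduction may understate the peak.
7. I will take f = 2.55 × lens radius in millimetres and a = arctan(1/f) in degrees. Peak density D, in cells/mm², gives √D/(2a) cycles/degree.
8. I will check against cone maps and similarly sized relatives. Behavioural acuity above my estimate would suggest missed cells.

Vitreous is only a suspect here. If the humps return in clean, uniformly stained retinas, I will report them as real.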